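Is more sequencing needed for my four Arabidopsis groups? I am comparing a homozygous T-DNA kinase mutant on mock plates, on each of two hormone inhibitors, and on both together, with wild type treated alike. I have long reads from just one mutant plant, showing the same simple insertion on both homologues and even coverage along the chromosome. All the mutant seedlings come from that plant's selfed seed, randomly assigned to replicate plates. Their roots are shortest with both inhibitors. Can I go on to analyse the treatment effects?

Yes, go ahead with the data you have.

Sequencing each group matters when the groups are separately founded lines, such as double and triple mutants bred from different plants of an insertion stock. That stock can be homozygous by PCR yet contain different structures beside the insertion, and each line can inherit a different one. One line's sequence then cannot vouch for the others.

Your seedlings are the immediate offspring of the very plant you sequenced, and its two copies of the locus match. You also divided a single seed batch at random. No cross or choice of founder separates your groups, so there was no step at which they could have fixed different versions.

Fit root length against genotype, the two inhibitors and their interactions, with plate as a random effect because seedlings on a plate share conditions. Report effect sizes with confidence intervals. The genotype-by-inhibitor terms tell you whether the mutant responds differently from wild type. As usual, assigning that difference to the kinase itself calls for a second allele or complementation.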